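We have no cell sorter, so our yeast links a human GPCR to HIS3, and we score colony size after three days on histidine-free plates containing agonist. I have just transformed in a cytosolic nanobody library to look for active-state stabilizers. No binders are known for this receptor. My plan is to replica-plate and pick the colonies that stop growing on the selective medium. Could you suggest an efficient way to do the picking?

Pick unusually strong growers as well as weak ones, and keep them separate. Pocket binders can inhibit, but they can also apparently chaperone enough receptor to the surface to raise agonist-driven transcription twofold or more without raising baseline. Titrate 3-aminotriazole until an irrelevant-nanobody control grows modestly, so that both directions are visible. Keep strong growers only if they match that control without agonist. Retransform both classes, and confirm receptor specificity and an agonist-affinity shift. Evidence for enhancement is limited, so let your confirmed binders set the direction of later rounds.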